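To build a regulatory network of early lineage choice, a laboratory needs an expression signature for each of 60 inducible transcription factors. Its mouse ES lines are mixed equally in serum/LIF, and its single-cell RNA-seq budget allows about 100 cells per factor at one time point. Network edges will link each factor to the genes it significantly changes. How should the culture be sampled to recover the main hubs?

Suppose undifferentiated cells grow as exp(rt). A potent factor remodels expression within 12–24 hours, then slows division and increases death, reducing net growth by Δr. Its sampled count is therefore roughly n = 100 × exp(−Δr × t). With one doubling lost daily, n is about 50 on day 1 and 12 on day 3. Standard errors scale as 1/√n, so waiting doubles them for the likeliest hubs, erasing edges. Since the signal arrives early, harvest at about 24 hours, after confirming that known drivers respond that quickly in your lines.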